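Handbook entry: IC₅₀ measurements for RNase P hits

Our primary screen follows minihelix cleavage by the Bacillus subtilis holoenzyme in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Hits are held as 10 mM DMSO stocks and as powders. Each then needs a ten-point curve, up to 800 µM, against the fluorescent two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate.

People usually carry the screening solvent forward, but 10% DMSO will probably slow this assay badly. RNase P can tolerate 30% with a minihelix in high Mg²⁺ and salt, yet only about 2% under these follow-up conditions.

1. Test 0, 0.5, 1, 2, 5 and 10% DMSO with the mimic in its own buffer, because tolerance depends on the whole reaction. Accept levels where the initial rate nearly equals the solvent-free rate.
2. Calculate the required percentage as 100 × top dose / stock concentration. Our curves need 8%.
3. If that is too much, concentrate the stocks or dissolve powder in PEG 200, which can support curves at 10% final. Check solubility and titrate PEG too.
4. Read within the linear phase in the final solvent. Include solvent-free wells, since vehicle normalization conceals solvent inhibition.
5. Verify inhibition on a denaturing gel, since fluorescence can mislead.

These limits rest on a few bacterial assays, so keep DMSO if step 1 shows that 8% is harmless.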